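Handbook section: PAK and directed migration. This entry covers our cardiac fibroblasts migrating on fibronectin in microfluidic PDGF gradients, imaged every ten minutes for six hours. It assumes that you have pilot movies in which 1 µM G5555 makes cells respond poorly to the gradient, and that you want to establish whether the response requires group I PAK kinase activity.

Most people would next try a second inhibitor, a kinase-dead mutant or a lower dose. None settles the question. Each leaves inactive PAK, which in fibroblasts appears to accumulate as a scaffold and drive PI3K signalling that can drown out the cue. The essential test is whether the defect survives PI3K co-inhibition.

1. Compare G5555 with vehicle at the assay's dose and timing. Measure phospho-AKT over total AKT, measure spreading, and score cortactin rings in at least 100 cells per replicate. Results are mixed across labs, so you need evidence from our cells. Continue even if phospho-AKT falls, because local PIP3 patches remain possible.

2. Prepare vehicle, G5555, 10 µM LY294002 and both drugs, dosing an hour before tracking. Run each with and without the gradient, since drugs can also alter unstimulated movement.

3. Divide net displacement by path length over equal durations to obtain persistence. Subtract the no-gradient value from the gradient value to isolate each treatment's response.

4. Confirm that cells given only LY294002 still respond. If the response itself needs PI3K, failed rescue tells you nothing.

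5. Compare G5555 against vehicle, then both drugs against LY294002. This shows how much of the defect remains when PI3K is suppressed.

6. Repeat the first step's readouts under co-treatment and confirm that PAK stays inhibited. Adjust doses if necessary, because incomplete suppression of either target confuses the result.

7. Read rescue as showing that the response can run without PAK catalysis when PI3K is inhibited. Partial rescue suggests that PI3K explains some of the defect. A remaining deficit supports a direct requirement without proving it.

8. If practical, deplete PAK1 and PAK2, with and without G5555. An effect of inactive PAK should be absent after depletion alone, and depletion should blunt the drug's effect.

9. Report speed and alignment separately. The supporting evidence is narrow and concerns persistence, and LY294002 is imperfectly selective.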